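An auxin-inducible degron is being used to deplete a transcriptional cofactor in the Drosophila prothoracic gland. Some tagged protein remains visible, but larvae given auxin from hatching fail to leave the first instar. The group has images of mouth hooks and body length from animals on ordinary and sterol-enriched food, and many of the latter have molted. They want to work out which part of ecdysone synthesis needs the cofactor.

Begin with how a molt comes about. Enzymes convert cholesterol through intermediates into ecdysone, and the larva advances if output is sufficient. With incomplete depletion, some conversion persists, so more substrate yields more hormone. Even a pathway weakened everywhere can then carry most animals into a small L2. Counting that as rescue wrongly favors a supply defect.

A compound that really bypasses the defect should instead support continued development as well as ecdysone does. It follows that L3 is the informative stage and ecdysone the benchmark.

Therefore, feed depleted and control animals vehicle, cholesterol, 7-dehydrocholesterol, ecdysone or 20-hydroxyecdysone, with 5β-ketodiol and 5β-ketotriol groups when obtainable. Add an npc1a knockdown as a known supply defect, starting at 40 µg cholesterol per ml of food. Record size and L1, L2 and L3 percentages on day 5 at 25°C, then follow the cholesterol groups onward.

Subtracting background and scaling to the hormone's effect gives, for L3 fractions:

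R = (precursor − vehicle)/(ecdysone − vehicle).

R near one means full rescue. A small denominator makes R unreliable, so fix weak ecdysone rescue first. Use replicate variation to judge differences, as no cutoff has been validated.

Three predictions follow. If only supply is limiting, cholesterol restores essentially normal development. If a reaction is limiting, R jumps once that reaction is bypassed, although earlier ones may also be impaired. If many reactions are slow, each later compound skips more of them and R climbs gradually. Without late intermediates, a block after 7-dehydrocholesterol can look identical to that last case.

Experience with these profiles is limited, and unequal dose, uptake or stability could also produce a slope. Test it by postponing auxin until L2 and measuring nvd, spok, sro, phm, dib and sad transcripts in dissected L3 ring glands, since whole-body values also reflect gland size. Increased npc1a expression or cholesterol-boosted titers cannot decide the matter, because both also accompany reduced enzyme expression.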